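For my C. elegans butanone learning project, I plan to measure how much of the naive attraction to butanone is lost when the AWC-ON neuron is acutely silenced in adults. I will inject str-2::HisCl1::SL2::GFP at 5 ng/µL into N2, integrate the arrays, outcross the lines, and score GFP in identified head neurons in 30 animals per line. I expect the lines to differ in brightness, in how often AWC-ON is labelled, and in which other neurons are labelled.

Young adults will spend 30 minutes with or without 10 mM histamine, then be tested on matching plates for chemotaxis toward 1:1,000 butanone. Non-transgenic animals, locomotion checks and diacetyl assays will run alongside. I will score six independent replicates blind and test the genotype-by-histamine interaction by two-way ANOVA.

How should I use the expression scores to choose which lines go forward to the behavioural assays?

The result I want is the size of a loss, so errors in either direction matter. If a line expresses in AWC-ON in only 70% of animals, I should see roughly 70% of the true effect. A real fall in chemotaxis index of 0.6 would read as about 0.4, and the interaction could still be highly significant. At 95% labelling, the shortfall is about 0.03, probably below my plate-to-plate noise.

Brightness should matter much less. These neurons have input resistances of a few gigaohms, so a nanosiemens or so of added chloride conductance can dominate their voltage. That could take only tens to hundreds of open channels, while seeing diffuse GFP over background may take a thousand molecules or more. I therefore expect a dim but clearly labelled AWC-ON to be silenced at 10 mM histamine.

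The same argument means I can't excuse faint expression elsewhere. A barely visible AWC-OFF or AIY could be silenced too, and I would credit its contribution to AWC-ON. Non-transgenic animals cover the effects of histamine itself, but silencing the wrong neuron produces exactly the interaction I'm testing. Locomotion and diacetyl should catch motor or AWA defects, yet could easily miss AWC-OFF. ASI is the likeliest extra cell, since the str-2 promoter is normally weakly active there.

Thirty animals also limit how finely I can rank lines. Scores of 28 and 30 are barely distinguishable, and seeing no stray labelling still allows a true rate near 10%. A rare extra cell should shift the population index only slightly, though, whereas one labelled in most animals could shift it a lot.

I'll choose on specificity first, rejecting lines with recurrent labelling of other neurons however faint, then require a single labelled AWC in at least 27 of 30 animals. The best two independent lines go forward, analysed separately, with no preference for brightness. If every line labels ASI, I'll take those that do so least often and report the loss as possibly including ASI. I'm fairly sure of this ranking, though less sure that a wholly clean line will turn up.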